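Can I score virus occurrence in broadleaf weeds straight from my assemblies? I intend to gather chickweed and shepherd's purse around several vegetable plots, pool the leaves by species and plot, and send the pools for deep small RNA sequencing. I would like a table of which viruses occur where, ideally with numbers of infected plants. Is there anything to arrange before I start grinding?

Viral small RNAs are made when a plant chops up viral RNA, so your reads depend on both how much is there and how actively the host processes it. They are no head count. In grass weeds, deep sequencing can miss more than half of RT-PCR detections, even in mostly positive pools, and a strong library cannot vouch for a weak one. My money is on some infected plants yielding very little, rather than on healthy ones diluting the pool.

With broadleaf weeds I'd suspect the same trouble, and my first try would be a check on the negatives. Save tissue and extract each plant before pooling. List the viruses from all libraries, then run RT-PCR for each on every pool, especially those without contigs. Include a positive control and an extraction blank, and sequence the products, as host sequence can mimic the right band.

Pay for individual tests only where a pool is RT-PCR positive, and report positives over plants tested with a binomial interval. Where both methods are negative, write "not detected by either".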